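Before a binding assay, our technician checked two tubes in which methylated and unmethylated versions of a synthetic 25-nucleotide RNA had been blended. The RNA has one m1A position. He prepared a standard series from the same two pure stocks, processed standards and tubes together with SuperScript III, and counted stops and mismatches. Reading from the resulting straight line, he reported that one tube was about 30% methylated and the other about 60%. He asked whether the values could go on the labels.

Accept the values and label the tubes. An oligonucleotide curve becomes unreliable when it is carried over to native RNA or another site, where the enzyme may copy m1A correctly at a different rate despite similar neighbouring bases. His standards and unknowns are blends of the very same molecules, processed together. The chance of detecting a methyl group is therefore shared, and the curve already accounts for molecules that slip through unnoticed.

The usual calculation applies. For every library, combine the arrest fraction a and the mismatch fraction m as s = a + (1 − a)m. Fit the standards to s = b + kf, where f is the known methylated fraction, b is background and k is the slope. Each tube's fraction is then (s − b)/k.

As with any standard curve, the unknowns should lie within the calibrated range, and the scatter about the line should set the quoted uncertainty. The tube with the weaker signal does contain a smaller share of methylated RNA, and no mass spectrometry is needed to say so.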